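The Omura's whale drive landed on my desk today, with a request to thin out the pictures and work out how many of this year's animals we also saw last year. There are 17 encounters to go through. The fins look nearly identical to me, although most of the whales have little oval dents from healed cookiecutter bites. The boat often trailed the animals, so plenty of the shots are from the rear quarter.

Those quartering shots may be my best evidence, since dents can stand out at a slant, probably through shading. Culling to side-on fins could make old acquaintances look new. I'll save every frame with readable features, at any angle or distance, and judge scar pictures by focus (1, 4, or 9) plus contrast (1, 3, or 9), lower being better. Angle and fin visibility will count only toward a separate fin grade. The payoff is unmeasured, so I'll try several encounters with and without the angled shots and count confirmed matches.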